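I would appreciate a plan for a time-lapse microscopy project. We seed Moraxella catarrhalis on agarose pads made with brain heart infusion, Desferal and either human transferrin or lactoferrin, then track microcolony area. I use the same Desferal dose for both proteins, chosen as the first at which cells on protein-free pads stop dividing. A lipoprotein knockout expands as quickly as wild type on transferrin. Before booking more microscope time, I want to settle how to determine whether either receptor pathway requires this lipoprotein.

Spend your first session finding conditions in which cells without the receptor cannot grow. Your protein-free pads test only the iron in the medium. Adding transferrin probably also adds some released iron, which other transporters can capture. A knockout with a completely disabled receptor pathway could therefore expand normally on your current pads.

1. Obtain tbpA and lbpA null mutants in your background as controls for transferrin and lactoferrin, respectively.
2. Fix the dose and iron loading of each protein, and make pads with at least five Desferal concentrations, from your current dose upward. Include buffer and non-host transferrin pads. The 10–50 µg/ml series used for agar spot assays is only a starting guide, because its thresholds have not been established for pads.
3. Seed wild type and the relevant null at equal density from log-phase cultures. Skip prior iron starvation, which weakens growth.
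4. Calculate area doublings as log2(final area/initial area) over a fixed period. Stored iron may allow a few divisions, so define failure as no more expansion than on buffer pads.
5. Accept the concentrations at which the null fails and wild type expands strongly. This is the decisive step. Do it separately for each protein, since lactoferrin retains iron more tightly.
6. Image the lipoprotein knockout at the bottom and top of each accepted range, using five or six independent cultures. Include wild type and the null in every session. If the null grows, repeat with more chelator.
7. Check any defect with a complemented strain and a double mutant lacking both the lipoprotein and the receptor.

Normal expansion across a range means that pathway can work without the lipoprotein. Failure throughout is consistent with a requirement. If the knockout grows somewhat where the null cannot, or suffers on both proteins, suspect an indirect role. Imaging only at the highest dose could make that role look essential.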